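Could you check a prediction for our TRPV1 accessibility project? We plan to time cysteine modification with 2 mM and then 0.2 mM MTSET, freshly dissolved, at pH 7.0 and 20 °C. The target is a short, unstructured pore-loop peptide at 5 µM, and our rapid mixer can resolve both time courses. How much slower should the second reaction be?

You are reducing an abundant input, which sometimes changes surprisingly little. Bloodstream trypanosomes, for example, have enough spare mitochondrial ATPase to lose most of it and keep growing normally.

Such indifference requires something else to limit the output. In intact TRPV1, reagent can apparently bind and then wait for a slow movement to uncover the cysteine, so tenfold less may react only twofold more slowly.

Your target, though, is an unstructured peptide. It has no pore to hold reagent and no fold to hide the thiol, leaving an ordinary bimolecular reaction. Even the lower dose is a fortyfold excess, so fit single exponentials and use τ = 1/(kC). Expect tenfold slowing, and follow the dilute reaction ten times as long.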